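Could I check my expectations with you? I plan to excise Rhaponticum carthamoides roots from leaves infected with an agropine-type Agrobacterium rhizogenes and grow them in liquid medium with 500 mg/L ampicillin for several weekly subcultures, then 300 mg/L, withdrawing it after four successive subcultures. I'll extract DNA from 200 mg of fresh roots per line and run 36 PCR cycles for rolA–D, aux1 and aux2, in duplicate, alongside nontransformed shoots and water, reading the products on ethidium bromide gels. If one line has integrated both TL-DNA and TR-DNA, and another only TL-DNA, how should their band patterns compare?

Let's draw the agropine Ri plasmid with its two separately transferred segments. TL-DNA carries rolA, rolB, rolC and rolD, while TR-DNA carries aux1 and aux2. TL-DNA is enough to produce hairy roots, so both of our lines are reasonable things to recover.

Now we ask where else the template could come from. Surviving Agrobacterium would carry all six genes, and 36 cycles could reveal a small number of cells. That would give our TL-only line aux bands and make the two lines look alike. Neither untransformed shoots nor water would expose this, and ampicillin is not guaranteed to kill every bacterium.

How likely is that here? We have many weeks of high-dose treatment, with repeated transfers and new root growth diluting both the original bacteria and their DNA. We then remove the antibiotic. In a sugar-rich liquid medium, survivors would usually multiply and cause cloudiness or a film on the roots. If we sample new growth from cultures that stay clear after withdrawal, carryover is possible but is not the likeliest outcome. A PCR for a gene outside the T-DNA, such as virG or virD2, with bacterial DNA as a positive control, checks it on the same extracts.

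We might also worry that root phenolics could inhibit PCR and mimic missing aux genes. They would be unlikely to eliminate just those two products while leaving four strong rol bands, and the line carrying both segments shows that the aux primers work.

So, assuming intact inserts, we expect all six bands from the TL-plus-TR line and only the four rol bands from the TL-only line, with matching rol product sizes. Shoots and water should be blank. Strong rol bands without aux bands would themselves argue against bacterial carryover, while the six-band line needs the negative vir result before we attribute its pattern to integration.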